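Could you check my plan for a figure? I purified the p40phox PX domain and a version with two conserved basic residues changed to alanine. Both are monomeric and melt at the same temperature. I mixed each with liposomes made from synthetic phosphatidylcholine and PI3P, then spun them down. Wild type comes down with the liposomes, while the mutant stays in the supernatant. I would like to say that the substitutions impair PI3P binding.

You can say that, once the routine controls are in place. A combined mutant becomes ambiguous when the membrane also carries proteins that could recruit the domain. In TKS5, for instance, R42A removes detectable lipid binding but largely spares endosomal recruitment, whereas R93A largely spares lipid binding but removes MT1-MMP association and recruitment. A cellular claim therefore needs single mutants tested for partner association.

Your tubes hold one purified domain and synthetic lipids, so there is no partner to lose. Carry on with the double mutant.

1. Spin each protein without liposomes to measure background pelleting.
2. Include liposomes lacking PI3P to confirm that wild-type binding depends on it.
3. Titrate liposomes against a fixed protein concentration, and run equivalent portions of pellet and supernatant on a gel.
4. Calculate the bound fraction as pellet / (pellet + supernatant), correct for background, and repeat with independent preparations.

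Report that the two substitutions together impair binding to PI3P-containing liposomes. The matching melting temperatures already argue against gross misfolding.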